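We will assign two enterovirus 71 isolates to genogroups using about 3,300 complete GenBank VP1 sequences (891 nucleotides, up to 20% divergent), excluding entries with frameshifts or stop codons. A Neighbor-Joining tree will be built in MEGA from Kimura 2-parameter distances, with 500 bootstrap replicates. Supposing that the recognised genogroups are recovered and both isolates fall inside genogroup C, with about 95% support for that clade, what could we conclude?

Neighbor-Joining groups sequences from their pairwise distances, and the Kimura 2-parameter model corrects those distances for repeated substitutions, allowing transitions and transversions different rates. Bootstrapping then resamples alignment columns to measure how consistently each grouping returns.

The model treats all sites as evolving equally fast, whereas VP1 changes mostly at third codon positions, so it will underestimate the longest distances. Could that move our isolates into the wrong genogroup? An observed difference of 20% corrects to roughly 0.24 substitutions per site, and a richer model would stretch this further. However, assignment depends mainly on the much shorter distances between each isolate and its nearest relatives, where models differ little. To change it, the correction would have to make members of another genogroup effectively closer than those relatives, which is implausible for sequences nested inside a well-supported clade. Model choice could alter deep branch lengths or the order in which genogroups split, but our assignment depends on neither. Recovery of the recognised genogroups also shows that the method resolves the level we need.

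We will therefore conclude that both isolates belong to genogroup C on the basis of complete VP1, with no need for reanalysis under another model. We will report the method, the nearest reference strains and their nucleotide identities, and the roughly 95% bootstrap value as strong support for that clade. Subgenogroups will be named where the isolates also fall within supported subclades.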